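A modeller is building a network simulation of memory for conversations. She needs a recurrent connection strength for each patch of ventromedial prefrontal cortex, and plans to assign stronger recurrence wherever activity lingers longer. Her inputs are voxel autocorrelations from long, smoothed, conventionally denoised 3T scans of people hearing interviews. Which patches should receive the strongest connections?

For independent signal and noise, measured autocorrelation is A(t) = (1 − f)·S(t) + f·N(t), where S and N are their autocorrelations and f is the noise share of variance. White noise lowers A. Noise near the sinuses appears slow, however, and wherever N exceeds S, worse signal raises A, inflating inferred recurrence.

Therefore regress decay times on temporal signal-to-noise ratio (pre-denoising mean divided by standard deviation). Rank patches provisionally, using only residuals that replicate in an independent acquisition. Labs disagree about this effect, so check that your own slope is negative.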